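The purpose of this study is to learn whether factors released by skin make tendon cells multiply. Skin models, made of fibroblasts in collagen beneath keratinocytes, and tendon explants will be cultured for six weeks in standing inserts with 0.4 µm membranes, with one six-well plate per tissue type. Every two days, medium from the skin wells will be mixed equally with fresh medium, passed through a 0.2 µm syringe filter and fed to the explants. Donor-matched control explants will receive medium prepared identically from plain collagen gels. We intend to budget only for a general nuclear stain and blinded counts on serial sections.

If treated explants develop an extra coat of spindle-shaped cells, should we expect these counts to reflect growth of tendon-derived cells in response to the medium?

A coat of spindle-shaped cells could look the same whether it came from tendon or from skin fibroblasts, and a nuclear stain would not tell them apart, so what matters is whether skin cells could reach your explants. Fibroblasts can crawl out of collagen, and a few might get over an insert's rim into the collected medium. However, that medium then passes through a 0.2 µm filter, and a nucleus several micrometres wide cannot get through. The tissues also occupy separate plates, so there is no shared liquid or surface for cells to cross. With ordinary sterile handling, that route is closed.

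Soluble proteins, small vesicles and fragments of DNA can pass the filter. None of these would form the intact nuclei you will count, and the proteins and vesicles are among the released factors you want to test. Some protein may stick to the filter, but that would tend to weaken a response. Skin cells will also consume nutrients that plain gels leave untouched, though mixing equally with fresh medium every two days limits the difference, and mild depletion is unlikely to produce extra cells.

Within the explant, cutting and prolonged culture can themselves make surface cells multiply. Your donor-matched controls undergo the same injury and receive medium exposed to collagen, so an extra coat would point to the skin models. Cells might also move outward from the tendon's core, but movement alone adds no nuclei. Counts through serial sections would then show a gain at the surface balanced by a loss inside, whereas growth would raise the total. Sampling through the tissue also reduces the chance that one oblique cut exaggerates the coat, and blinding guards against biased counting.

So yes, if the extra coat appears and the counts rise above your controls, you can be reasonably confident that they reflect growth of tendon-derived cells in response to the conditioned medium. The nuclear stain and blinded counts are adequate, and you can proceed as planned.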